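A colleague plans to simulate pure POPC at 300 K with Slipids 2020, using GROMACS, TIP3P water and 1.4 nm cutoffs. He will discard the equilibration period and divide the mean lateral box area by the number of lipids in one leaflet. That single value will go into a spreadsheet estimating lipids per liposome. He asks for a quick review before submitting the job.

The plan is sound. The 2020 parameters become a concern when a result depends on POPC's esters or sn-1 chain, because at this temperature they put the esters level with each other and reproduce sn-1 order less well. Such work calls for the original parameters. His spreadsheet takes only area per lipid, on which the two versions agree at 1.4 nm cutoffs. Changing versions or adding a comparison run would gain him nothing. He should submit the job with the update as planned.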